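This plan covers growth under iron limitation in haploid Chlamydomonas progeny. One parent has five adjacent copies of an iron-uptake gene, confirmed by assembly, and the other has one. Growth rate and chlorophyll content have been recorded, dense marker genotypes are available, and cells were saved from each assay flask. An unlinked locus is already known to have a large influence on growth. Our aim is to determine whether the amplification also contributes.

The usual first step would be a linkage scan adjusted for the known locus. That tests ancestry, which represents dosage only if the array is passed on intact. Repeats can be lost between unchanged markers, shrinking the apparent effect however dense the map is. Because this array's stability is unknown, we will test dosage directly.

We will run quantitative PCR on the saved cells from every flask, normalizing to a single-copy gene and calibrating against the one-copy parent. Counts will be plotted by flanking haplotype to reveal departures from five and one, then tabulated by major-locus allele to expose poorly represented combinations.

With that allele coded as G = 0 or 1, we will fit trait = a + b × copies + c × G + d × copies × G. The dosage slopes are b and b + d, and each will receive a confidence interval. Growth and chlorophyll will be modeled separately, since they may respond in different backgrounds.

Secondary fits will use copy categories to detect saturation, and carriers of the amplified haplotype alone to address linked variants. Any effect will be checked in otherwise identical, freshly counted clones of the responsive background, including one with a single copy.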